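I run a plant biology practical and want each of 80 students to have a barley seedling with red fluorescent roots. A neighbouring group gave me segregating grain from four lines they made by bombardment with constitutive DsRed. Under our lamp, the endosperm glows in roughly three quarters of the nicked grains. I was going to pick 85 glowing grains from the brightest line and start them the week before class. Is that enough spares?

That depends on the line, so do a trial germination now. Endosperm and embryo normally share their inserts, yet they do not always both express them. In bombarded wheat, bright endosperm overstates fluorescent seedlings by about a tenth, and some events give none, even with a constitutive promoter. I cannot give you a rate for DsRed barley, but three quarters of grains glowing does not settle it.

Take about 40 grains per line, including some dark ones. Halve and number them, note each endosperm's score, and sprout the embryo halves. After a few days, check the roots. Among seedlings from glowing grains, call those with red roots a and those without b. You need at least 80 × (a+b)/a glowing grains, plus spares for chance and poor germination. Drop any line where a is zero. Even 30 matches out of 30 leave room for about 10% failure, using the 95% limit of 3/n.

Sow from the two or three lines that agree best, and check the roots again before handing them out.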